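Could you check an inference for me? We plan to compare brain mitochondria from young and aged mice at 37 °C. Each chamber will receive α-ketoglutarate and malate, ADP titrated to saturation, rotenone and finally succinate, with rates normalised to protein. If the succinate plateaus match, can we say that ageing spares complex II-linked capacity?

Most people would worry that ADP is capping both rates, but your titration covers that. I'm more concerned that your last reading inherits the chemistry of every earlier step.

Products that nothing clears away can come to govern a rate. A nickel-based glucose electrode, for instance, fades over repeated scans, possibly because the oxidised sugar stays stuck to it.

Your lingering product is probably oxaloacetate, a potent complex II inhibitor. Rotenone limits its formation from malate, but α-ketoglutarate favours its formation by transamination. Both ages could read low, and agree only because both are inhibited.

So no, because rotenone doesn't erase the starting substrates. In mouse brain, expect succinate rates at least 40% lower after α-ketoglutarate than after glutamate, which can conceal a group difference of a fifth. Omit α-ketoglutarate and begin with 10 mM glutamate, which consumes oxaloacetate, and 2 mM malate. Add 2 mM ADP and 10 mM pyruvate, then about 1.5 µM rotenone and 10 mM succinate. Compare the ages on that plateau before claiming similar capacity.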